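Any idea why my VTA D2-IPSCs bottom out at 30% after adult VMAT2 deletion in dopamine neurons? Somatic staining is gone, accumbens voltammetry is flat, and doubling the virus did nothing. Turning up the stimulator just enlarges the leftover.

My best bet is that you're stimulating fibers that still have VMAT2, particularly noradrenergic inputs. They release norepinephrine and potentially dopamine, both of which activate D2 receptors. Their contribution is normally minor, but your deletion spares it, so it can be a large share of the leftover. Absent staining, flat voltammetry and no effect of extra virus all argue against incomplete deletion, and stronger shocks would simply recruit more afferents.

First apply 1 µM sulpiride, if you haven't tested it on the leftover itself, because that splits the possibilities.

- If sulpiride blocks it, test the noradrenergic explanation in fresh slices from both groups. The alpha-2 agonist UK14,304 (1 µM, about eight minutes) should suppress release, and idazoxan (1 to 3 µM) should reverse that. A spared input predicts a similar loss in pA in both groups, and so a larger fractional loss in knockouts. This is suggestive, since alpha-2 receptors also occur elsewhere, so check that the response to applied dopamine holds up.

- If it survives sulpiride, the likeliest cause is incompletely blocked GABA-B current, especially if it peaks earlier than your control IPSC. Add fresh CGP55845 at 1 µM, then try 100 nM WAY-100635 for a serotonin component. Keep whichever works in the bath.

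- If it is sulpiride-sensitive but some or all of it ignores the alpha-2 agonist, consider a few spared dopamine neurons, since accumbens voltammetry misses those projecting elsewhere. Check TH and VMAT2 along the midline and caudally, and move the injection if you find survivors. If you pretreat with L-DOPA, omit it, because it lets serotonin terminals release dopamine.

To establish a noradrenergic source, remove that input and see whether the floor drops. DSP-4 (50 mg/kg intraperitoneally, about a week beforehand) is the easy route, but dissolve it immediately before use. It largely spares medullary inputs, so a negative result is inconclusive. The more selective fallback is Dbh-Flp with Flp-dependent tetanus toxin, which stays independent of your Cre.

Meanwhile, use the same moderate stimulus range in both groups. Report the knockout's sulpiride-sensitive current as a percentage of control both before and during UK14,304, since sulpiride alone cannot separate two sources acting on the same receptors. The noradrenergic share may vary with region and electrode position, so it may explain only part of your 30%. Overlaying peak-scaled control and knockout traces you already have may reveal a GABA-B component before you cut another slice.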